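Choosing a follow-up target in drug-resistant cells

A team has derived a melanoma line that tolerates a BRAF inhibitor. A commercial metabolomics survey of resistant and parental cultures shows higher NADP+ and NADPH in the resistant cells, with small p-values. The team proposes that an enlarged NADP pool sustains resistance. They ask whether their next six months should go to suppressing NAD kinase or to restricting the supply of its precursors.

A general metabolite survey can report an NADP increase when the pool has actually fallen. The likely reason is that the two forms break down and interconvert during routine handling, while losses and ion suppression vary with each group's extract chemistry. Small p-values and two concordant peaks cannot exclude this. Its frequency is not established, but both proposed projects assume an increase. Unless the vendor has validated both cofactors in similar material, establish that increase before choosing.

Begin with the existing table. Ask whether nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent enzymes fit an enlarged pool. A poor fit is a warning, and a good fit still needs confirmation.

The decisive step is a new harvest, since archived extracts retain their losses. Plate about five replicates of each line, with additional wells for protein and recovery. Draw off the medium and at once apply cold acetonitrile, methanol and water (40:40:20) containing 0.1 M formic acid to arrest metabolism. Leave on ice for about three minutes. Because NADPH tolerates acid only briefly, follow with roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Clarify by cold centrifugation and perform targeted LC-MS that day against newly prepared curves for each form, preferably with isotope-labeled standards included at extraction.

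In both lines, extract spare wells with solvent containing a known amount of one form at a time. Subtract the unspiked result from the spiked result and divide by the addition to obtain recovery. Check for conversion, and accept only an effect much larger than the recovery difference between lines.

Sum the moles of both forms and divide by protein. Present replicates, individual forms, and the fold change with its confidence interval. The validated result takes precedence, with any discrepancy reported.

Corroborate a disputed finding, if possible through an opposite perturbation. If the pentose phosphate pathway is implicated, feed [1,2-13C]glucose overnight. The natural-abundance-corrected lactate M+1/M+2 ratio estimates oxidative flux relative to glycolysis, although it cannot give pool size.

Only a confirmed increase supports the stated rationale for either project. Otherwise, revise the hypothesis first.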